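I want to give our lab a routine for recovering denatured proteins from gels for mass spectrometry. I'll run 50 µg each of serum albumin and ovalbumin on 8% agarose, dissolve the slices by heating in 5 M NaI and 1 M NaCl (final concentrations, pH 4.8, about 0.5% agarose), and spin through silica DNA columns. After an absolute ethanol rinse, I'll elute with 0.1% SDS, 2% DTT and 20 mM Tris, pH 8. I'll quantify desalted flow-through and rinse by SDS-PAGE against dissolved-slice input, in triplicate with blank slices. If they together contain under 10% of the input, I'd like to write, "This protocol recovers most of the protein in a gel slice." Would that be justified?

Let's follow the protein through. Going from 8% to 0.5% agarose is a sixteenfold dilution, so there may be several column loads, but that's manageable if all the flow-through is collected. Concentrated iodide would upset SDS-PAGE, but you're desalting, and the blank slices cover gel background. Using dissolved slices as input also keeps electrophoresis losses out of the calculation. So, provided desalting treats dilute fractions and input alike, finding under 10% would suggest that over 90% stayed behind.

But does staying behind mean you get it back? With DNA, that's a fair shortcut. These columns work because DNA sticks in chaotropic salt, then lets go readily in low salt, where it is highly soluble and repelled by the negatively charged silica. A denatured protein has exposed hydrophobic stretches and positive residues that can keep holding on. And pH 4.8 is close to the isoelectric points of both albumin and ovalbumin. You're heating them there and then rinsing with absolute ethanol, so some could end up aggregated in the membrane or on the tube wall. That would look like excellent binding.

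Would the eluent rescue it? SDS, DTT and pH 8 all push the right way, but 0.1% SDS is only 1 µg per µL. Protein binds roughly 1.4 times its mass of SDS, so coating 50 µg takes about 70 µg, which is everything in 70 µL. A typical small elution would have little or none to spare. It might work, but your flow-through and rinse would look identical whether elution released 90% or 5%.

So the missing number is the amount in the eluate, and that's cheap to get because it's already in a gel-compatible buffer. Even a good number would only speak for these two proteins at this load, since a faint band could lose a much larger share to surfaces.

No, then, the sentence wouldn't be justified by those measurements. Run the eluate from each replicate on the same gels against a dilution series of the input, correcting for volumes. If it reliably holds more than half, write, "This protocol recovered X% of albumin and Y% of ovalbumin from gel slices at a 50 µg load."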